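An enzymologist naturally assumes that more enzyme will give a faster reaction. When a purified oxygenase relies on a cell extract for its partner proteins, however, a generous dose can make a good preparation look dead. The surplus probably distributes the few partners so widely that complete working assemblies become rare.

An analyst may similarly assume that a longer list of candidate peptides will identify more of a sample. But each mass spectrum is awarded to its top-scoring candidate, and poor guesses can displace correct ones. The mechanisms differ, yet both false negatives come from raising demand on something that hasn't grown.

**Worked case**

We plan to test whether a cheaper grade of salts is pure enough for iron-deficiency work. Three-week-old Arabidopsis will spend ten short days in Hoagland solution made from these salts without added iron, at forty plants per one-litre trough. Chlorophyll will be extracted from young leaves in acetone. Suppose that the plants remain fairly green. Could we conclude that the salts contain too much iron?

The design puts many consumers on a single small stock. Under those conditions, a feeble response may mean only that each received too little of something the response requires.

The plants stand where the oxygenase molecules did, and the scarce partners are probably manganese and zinc. Iron starvation induces IRT1, which imports both, and NRAMP1, which imports manganese, and the accumulated metals appear to worsen chlorosis. At 25 ml each, plants accumulate less and stay greener, so perfectly good salts could be rejected.

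Green leaves would therefore not establish contamination, because crowding suppresses chlorosis without necessarily raising leaf iron. Run the test at one plant per 400 ml, with manganese and zinc at full Hoagland strength and sufficient sulphate. Compare cheap and trusted salts at that density, in replicate containers renewed on one schedule, each with iron-fed controls. If only the cheap salts leave plants green, measure leaf iron, manganese and zinc before attributing the difference to iron.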